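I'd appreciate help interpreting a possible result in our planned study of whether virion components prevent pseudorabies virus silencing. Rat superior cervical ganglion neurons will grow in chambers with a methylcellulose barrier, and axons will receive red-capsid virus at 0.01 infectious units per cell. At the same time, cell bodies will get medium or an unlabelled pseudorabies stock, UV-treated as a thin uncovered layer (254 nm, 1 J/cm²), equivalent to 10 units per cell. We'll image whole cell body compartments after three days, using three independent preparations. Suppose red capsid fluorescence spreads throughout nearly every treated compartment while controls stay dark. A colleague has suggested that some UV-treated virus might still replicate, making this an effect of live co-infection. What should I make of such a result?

I'll start with what your colleague's explanation requires. A live helper virus could supply activating proteins and spread through the compartment, so even a few survivors could matter. With roughly ten thousand neurons, you would add about a hundred thousand pre-irradiation infectious units, and would need around six or seven logs of inactivation to leave most chambers free of survivors.

Your dose is 10,000 J/m², whereas a tenfold loss of herpesvirus infectivity takes roughly tens of J/m² in clear liquid. Even allowing for substantial absorption by medium, I would estimate hundreds of lesions or more per genome. A thin, uncovered layer removes the usual problems of shielding by plastic or liquid depth. Damaged genomes can sometimes rescue one another when several enter a cell, but that is implausible with this much damage. Survival sufficient to affect nearly every chamber therefore seems very unlikely, and a plaque assay of the undiluted treated stock would document the point.

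I also wonder whether something else in the inoculum could be responsible, such as infected-cell material or a stress response to entry and damaged DNA. A medium control cannot separate those from delivered tegument proteins. That limits how precisely I could name the mechanism, although incoming particles at this dose are the likeliest active ingredient. Particle-depleted stock would be a useful comparison when you pursue it.

I would read the result as showing that a replication-incompetent virus preparation, applied to cell bodies, lets axonally delivered genomes escape silencing. The treated stock is unlabelled, so spreading red signal requires expression and amplification of the reporter's sequence, and live co-infection is not a credible explanation at this UV dose. The result supports your virion component hypothesis without identifying the component. Because a few escaping neurons can seed a whole compartment, it also shows that escape occurred in nearly every chamber, rather than in every infected neuron.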